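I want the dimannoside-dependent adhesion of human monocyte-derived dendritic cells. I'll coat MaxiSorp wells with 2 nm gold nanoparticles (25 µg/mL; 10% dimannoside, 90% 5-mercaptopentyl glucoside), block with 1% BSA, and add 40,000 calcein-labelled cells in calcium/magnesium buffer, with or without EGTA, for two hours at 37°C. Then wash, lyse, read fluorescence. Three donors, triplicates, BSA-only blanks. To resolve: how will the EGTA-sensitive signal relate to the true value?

EGTA removes the calcium that C-type lectins need to hold sugars. The difference with and without it therefore reports calcium-dependent adhesion to the whole coating, whichever sugar is responsible. Subtracting the same difference in BSA-only wells accounts for adhesion to blocked plastic, but those wells contain no particles.

Is the glucose filler inert enough to ignore? These cells express abundant DC-SIGN and mannose receptor. Both bind through the equatorial 3- and 4-hydroxyls of a sugar, an arrangement that glucose shares with mannose and that remains free in the glucoside. Glucose is the weaker ligand, with millimolar affinity, but it outnumbers dimannoside nine to one here. A cell resting for two hours on a dense coating can make many simultaneous contacts with clustered receptors, so weak binding can be enough to survive washing. The short pentyl linker may make glucose less accessible, but I can't assume that it hides it.

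Any adhesion supported by glucose through these lectins will also disappear with EGTA, and so will be credited to dimannoside. More donors and replicates would only reproduce that error. Mannan or an anti-DC-SIGN antibody would not separate the two either, since both sugars use the same binding sites.

I'll add wells coated with 100% glucoside particles of the same size, check that coating is comparable, and run them with and without EGTA for each donor. Subtracting their EGTA-sensitive signal from that of the dimannoside particles gives the adhesion gained by adding dimannoside. I'll express this as a fraction of input fluorescence and check that binding is below saturation, where the difference would be compressed.

As planned, the EGTA-sensitive signal will probably overestimate dimannoside-dependent adhesion. Only the glucose-only wells can show whether the excess is small or accounts for much of the signal.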